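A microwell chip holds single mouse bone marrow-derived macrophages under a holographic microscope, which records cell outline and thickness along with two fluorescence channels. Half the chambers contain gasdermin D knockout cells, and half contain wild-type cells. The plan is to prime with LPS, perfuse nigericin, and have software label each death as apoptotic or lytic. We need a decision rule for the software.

Perfuse 5 mM ATP in place of nigericin. The reason follows from what the instrument records: shape reflects the death program plus the trigger's direct effects. Nigericin can swell knockouts whose apoptotic caspases are active, probably osmotically, so even perfect outlines undercount apoptosis. ATP lets shrinkage show. It also causes transient blebbing, so disregard that and include ATP-treated, NLRP3-inhibited chambers.

Next, consider fluorescence. Both deaths activate a caspase-3/7 (DEVD) reporter, so positivity cannot separate them. However, apoptotic membranes initially exclude propidium iodide (PI), whereas pyroptotic membranes fail as the reporter rises. The information therefore lies in the order. Load both probes two hours beforehand, image from baseline every few minutes, and compute:

lag = PI onset time − DEVD onset time.

Wild-type cells undergo primary lysis, so their spread of lags defines simultaneity. Shrinkage and fragmentation with a lag above that spread means apoptosis, even if lysis follows. Swelling with simultaneous signals means primary lysis. Conflicts remain ambiguous.

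No cutoff is validated, and findings vary between laboratories, so compare both triggers on your chip first.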